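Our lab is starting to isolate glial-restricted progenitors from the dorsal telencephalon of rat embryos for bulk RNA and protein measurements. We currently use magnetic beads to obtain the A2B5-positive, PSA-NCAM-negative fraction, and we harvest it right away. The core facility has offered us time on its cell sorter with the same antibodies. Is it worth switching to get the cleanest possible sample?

In that brain region, your antibody pair also selects postmitotic neurons, over three quarters of the fraction even at E15. FACS would collect them just as faithfully as beads do.

Keep the beads, then plate onto fibronectin/laminin in serum-free, N2-supplemented DMEM/F12 plus 10 ng/mal bFGF, meaning 10 nanograms per milliliter. Over about seven days and two passages, discard unattached cells. Progenitors thrive, whereas the loosely adherent neurons wash away or die. Harvest once a duplicate well shows no βIII-tubulin, and label your material culture-expanded, since it may differ from cells in the embryo.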